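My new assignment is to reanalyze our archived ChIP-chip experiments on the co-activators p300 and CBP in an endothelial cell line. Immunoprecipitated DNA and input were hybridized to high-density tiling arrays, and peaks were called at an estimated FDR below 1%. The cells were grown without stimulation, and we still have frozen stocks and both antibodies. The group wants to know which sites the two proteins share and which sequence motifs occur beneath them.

I could simply intersect the lists, but significance against input does not guarantee binding. In ChIP-seq, a quarter or more of such calls can be inaccessible, mostly distal, and largely unconfirmable. Arrays read the same kind of precipitate, and both proteins occupy open chromatin, so I should require accessibility before comparing anything.

1. After clearing routine artifacts, I will obtain DNase-sensitive regions. Primary endothelial cells are close enough, and no treatment has remodeled our cells' chromatin. ATAC-seq would be a plausible fallback.

2. I will represent every peak by its most enriched window of roughly 250 bp and keep it only if it directly overlaps an accessible region. This is the step that matters most. Both proteins get identical treatment, and rejects go into separate files.

3. I will compare the overlap with 1,000 size-matched random sets. With sequencing I would draw these from input read positions, but here I will use the tiled positions. The real overlap should far exceed chance.

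4. I will tally losses separately for peaks centered within 500 bp of a transcription start site and for distal peaks. Heavy losses could mean a weak antibody or an unsuitable map.

5. I will randomly pick 10 to 15 regions each from kept peaks, rejects, and accessible regions without peaks, then run qPCR on two independent ChIPs. Enrichment equals the input-normalized target level divided by the mean of two negative control regions, with twofold or more counting as bound. Only kept peaks should commonly pass.

6. I will check that rejects have clearly fewer motifs, active histone marks, and partner overlaps. If they resemble the kept peaks or often validate, I will rethink the map or the filter.

7. I will then intersect the filtered lists and search promoter and distal sites separately for motifs.

The evidence behind this is narrow and comes from shallow sequencing, so my own qPCR matters. Some true sites will be lost, and reusing our antibodies cannot rule out cross-reactivity.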